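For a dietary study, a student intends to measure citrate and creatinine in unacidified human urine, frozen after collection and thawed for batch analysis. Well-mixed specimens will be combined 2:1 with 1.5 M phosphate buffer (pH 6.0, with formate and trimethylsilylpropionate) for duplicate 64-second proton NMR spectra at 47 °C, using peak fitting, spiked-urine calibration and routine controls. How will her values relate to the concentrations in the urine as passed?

My first question is whether anything changes between voiding and measurement. Without acid, bacteria can consume citrate, but substantial loss generally needs infected urine or many hours of warm storage, and freezing stops it. Creatinine converts to creatine far too slowly for a few minutes at 47 °C to matter.

Thawed urine can also deposit calcium salts, so I wonder whether citrate goes with them. Those deposits are mostly phosphate and oxalate, while citrate largely stays dissolved at urinary concentrations. With well-mixed specimens, I'd expect any loss to be small.

Then I consider the spectrum, since citrate's peaks move with pH, calcium and magnesium. The final 0.5 M phosphate greatly exceeds urine's own buffering, and peak fitting accommodates the remaining shifts. Both compounds are usually millimolar, enough for a 64-second acquisition. Calibrating in urine handled the same way accounts for the dilution to two-thirds and for incomplete relaxation.

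I expect her values to match the concentrations in the urine as passed closely, roughly within 5 to 10%, with poorer precision at very low citrate. Provided the specimens were frozen reasonably promptly, she can use the method as planned, without acidification.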